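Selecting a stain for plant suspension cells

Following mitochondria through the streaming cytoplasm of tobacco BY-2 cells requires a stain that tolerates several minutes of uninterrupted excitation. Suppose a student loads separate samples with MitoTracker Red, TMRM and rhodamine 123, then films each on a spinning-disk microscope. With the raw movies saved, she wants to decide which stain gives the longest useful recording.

A quick ranking by total cell brightness could put the worst stain first. Illuminated mitochondria can release dye into the endoplasmic reticulum, where it still fluoresces, so a cell may even brighten while its mitochondria fade.

Instead, threshold the mitochondria afresh in every frame, checking that the selection excludes reticulum. Subtract cell-free background from their mean intensity and divide by the corrected starting value. Plot this beside the whole-cell curve, and rank stains by time to 20% mitochondrial loss and final retention. Assess misplaced fluorescence and mitochondrial swelling as separate outcomes.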